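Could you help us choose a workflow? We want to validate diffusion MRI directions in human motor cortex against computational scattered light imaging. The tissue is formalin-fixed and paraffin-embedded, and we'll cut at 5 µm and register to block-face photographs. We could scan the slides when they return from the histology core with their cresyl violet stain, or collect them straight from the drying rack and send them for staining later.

Your two routes leave different substances around the structures you want to measure. Light scatters where refractive index changes, so the surroundings help make the signal, and the same object can be conspicuous in one medium and undetectable in another.

From the drying rack, your fibers are still surrounded by paraffin, which probably heightens their contrast. The core will dissolve it before staining. White matter tolerates this, but your comparison lies in cortex, where you could lose real orientations and then blame the MRI for reporting directions that histology can't confirm.

Take the second route and scan in paraffin. The evidence is limited and mostly qualitative, but waxed sections scatter strongly and give both white and gray matter orientations. Xylene reduces the gray matter to noise, and staining repairs that only partly.

Dry the slides below the wax's melting point and clean the bare glass. Illuminate at about 45° through a full rotation in 10–15° steps, using one exposure set on the waxed section. Release the slides to the core once you have seen coherent cortical orientations that recur in adjacent sections.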